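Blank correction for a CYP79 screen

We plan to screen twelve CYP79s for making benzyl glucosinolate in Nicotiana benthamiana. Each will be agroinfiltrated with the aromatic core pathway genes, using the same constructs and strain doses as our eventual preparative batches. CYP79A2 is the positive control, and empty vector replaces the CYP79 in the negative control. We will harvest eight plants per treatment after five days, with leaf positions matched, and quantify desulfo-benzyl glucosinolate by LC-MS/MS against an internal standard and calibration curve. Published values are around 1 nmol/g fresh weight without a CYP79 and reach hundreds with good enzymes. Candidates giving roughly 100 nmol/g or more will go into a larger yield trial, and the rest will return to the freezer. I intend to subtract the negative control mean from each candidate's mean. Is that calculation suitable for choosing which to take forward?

Your expected background is about 1 nmol/g and your cutoff is about 100, so the subtraction changes a borderline result by roughly 1%. Variation between infiltrated plants will be far larger. If plants vary by 30%, eight of them give a standard error of around 10 nmol/g for a candidate near the cutoff. Even a blank five times higher than you expect would fall within that uncertainty. Subtracting the same number from every candidate also leaves their order unchanged.

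The calculation does assume that background stays the same when a CYP79 is added, and that may not be strictly true. An active enzyme could compete for phenylalanine, or make another oxime that occupies the downstream pathway. But abolishing the background altogether would introduce an error of only about 1 nmol/g. It would have to rise by tens of times to make a poor candidate look good, which is unlikely, and the extra product would still count toward your preparative yield.

The empty vector control is the appropriate blank because it retains the core pathway and the bacterial load, so it captures whatever those enzymes make from the plant's own precursors. Matched leaf positions limit differences in expression, and the internal standard and calibration curve deal with recovery and instrument response. CYP79A2 will show whether the pathway and assay worked, so a failed infiltration should not be mistaken for twelve poor enzymes.

A candidate could score low because it expresses badly even though it is a good catalyst. That would matter for comparing intrinsic activities, but you are choosing constructs for production under these same conditions, so poor expression is a fair reason to lose. Likewise, the core pathway might cap the output of the best enzymes, but with yields in the hundreds attainable, they should still clear your threshold.

Yes, subtract the negative control mean and take forward the candidates at roughly 100 nmol/g or more, as planned. I am very confident that the calculation is adequate for this decision.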